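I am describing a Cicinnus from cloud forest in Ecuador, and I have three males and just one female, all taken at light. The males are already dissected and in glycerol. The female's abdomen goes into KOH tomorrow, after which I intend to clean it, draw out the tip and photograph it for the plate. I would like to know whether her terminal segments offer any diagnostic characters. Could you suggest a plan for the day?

Female mimallonids can carry loose setae, apparently from the male, in pouches beside the papillae anales, and extension alone can expel most of them. Your first photographs must therefore show the tip still retracted.

1. Check the males' valve bases, membranous pockets and glycerol for thick, loose setae, and photograph any you find.
2. Using separate tools, ease the macerated female into clean water.
3. Before any brushing or flushing, take publishable dorsal and ventral focus stacks. Note each pouch's fullness, specifying the animal's left and right.
4. Extend slowly under the microscope, saving whatever emerges in one labeled microvial per side.
5. Repeat both views and look for losses.
6. Compare the saved setae with those of both sexes in length, thickness and shape, and check the pouch walls for sockets.
7. Now clean, stain lightly and photograph, sparing any sacs on the apophyses. Store everything in glycerol.

The loss is known from only one female, so let your paired images show whether it happens here, and publish both if they differ. Matching setae would suggest transfer without proving conspecificity.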